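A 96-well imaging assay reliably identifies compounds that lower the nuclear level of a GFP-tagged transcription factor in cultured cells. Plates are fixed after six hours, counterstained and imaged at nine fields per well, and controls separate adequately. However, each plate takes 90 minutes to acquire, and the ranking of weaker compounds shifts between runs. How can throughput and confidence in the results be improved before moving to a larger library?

I'd image fewer fields and spend the time saved on independent replicates. Nine fields improve the estimate for one well, but do nothing about differences between wells or runs, which probably drive the shifting ranks.

Test this on existing data by reanalyzing with two, three and four fields, and keep the smallest number that preserves Z′ (ideally above 0.5) and weak-hit recovery. Around 300 to 500 cells per well is usually enough. Three fields should bring acquisition to roughly 30 to 40 minutes. A 10x objective, 2 × 2 binning, a single plane and one autofocus per well may cut it further, since mean nuclear intensity needs little resolution.

Next, plot the results by plate position and compare replicates. Edge or row patterns suggest evaporation or dispensing errors, so let freshly seeded plates settle for 30 minutes at room temperature, humidify well and vary the layout between replicates. Shifts between runs point to cell density, passage or timing, so use one frozen cell bank, match DMSO, and dose and fix in the same order. If weak compounds simply differ by less than the replicate error, treat them as tied, because a single concentration cannot rank them.

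Use median background-subtracted nuclear GFP per well, normalized to each plate's controls. Spread at least eight vehicle and eight positive wells across the plate, and add a reference near half-maximal effect, since strong controls can look fine while sensitivity to weak hits drifts. Record cell count, nuclear size and cytoplasmic GFP too, to flag toxicity and distinguish export from protein loss.

Before scaling up, run a few hundred compounds on three separate days and set the hit threshold from that variation. Then screen at one concentration, retest generously, and rank confirmed hits by eight-point dose responses. Counterscreen against an unrelated nuclear GFP to remove quenchers and general expression inhibitors. For more than a few thousand compounds, 384-well plates are worth validating, provided you have automated dispensing.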